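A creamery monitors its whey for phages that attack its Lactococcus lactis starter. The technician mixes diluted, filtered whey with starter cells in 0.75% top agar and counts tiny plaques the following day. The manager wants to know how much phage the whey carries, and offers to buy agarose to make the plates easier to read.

**1. Why might the reported level be too low?**

Firm overlays shrink plaques and can undercount phage severalfold.

**2. Would the purchase help?**

It probably would not. Dilute agarose gels more strongly than equally dilute agar, and can give fewer plaques that are half as wide or smaller.

**3. What should the technician do?**

Begin with 0.3% ordinary agar. Dairy phages may respond differently from coliphages, so plate the same dilutions at 0.2% and 0.5% too. If softening below 0.3% adds no plaques, the count has plateaued, and 0.3% can become the routine recipe.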